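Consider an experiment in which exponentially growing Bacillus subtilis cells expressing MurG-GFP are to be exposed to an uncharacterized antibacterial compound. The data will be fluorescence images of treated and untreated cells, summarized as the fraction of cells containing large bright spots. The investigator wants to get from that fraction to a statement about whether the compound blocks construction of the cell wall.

The spot fraction records where an enzyme sits, whereas the question concerns whether a process runs. Work forward from known treatments to see the gap.

Vancomycin and nisin bind lipid II, stall wall synthesis and produce large MurG foci. Valinomycin depolarizes the membrane, leaves synthesis running and also produces large foci. Both states of synthesis therefore yield spots, and counting more cells cannot tell you which state you have.

A useful measurement must differ between those states. MreB movement does, stopping with vancomycin and nisin and continuing with valinomycin. Movement is displacement over time, so photograph GFP-MreB twice, 30 seconds apart, and overlay the frames. Coinciding patches are stalled, and displaced patches are moving. Ionophores can cluster or detach MreB, so admit only unclustered, membrane-bound signal.

Nisin both stalls synthesis and depolarizes, so potential needs its own measurement. Use GFP-MinD together with 1 µM DiSC3(5) in 1% DMSO, because some non-depolarizing drugs also disturb MinD.

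Base the wall verdict on the overlay, and report the spot fraction as localization only.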